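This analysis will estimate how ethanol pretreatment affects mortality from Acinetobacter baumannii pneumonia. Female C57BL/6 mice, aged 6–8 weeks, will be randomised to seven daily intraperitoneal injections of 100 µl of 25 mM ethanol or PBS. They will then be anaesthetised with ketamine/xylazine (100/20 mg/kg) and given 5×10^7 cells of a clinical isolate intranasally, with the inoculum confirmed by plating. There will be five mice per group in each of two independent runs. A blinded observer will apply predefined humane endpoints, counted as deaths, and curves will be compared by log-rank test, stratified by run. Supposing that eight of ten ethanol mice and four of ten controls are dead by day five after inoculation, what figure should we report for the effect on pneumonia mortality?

We will report day-five mortality of 80% with ethanol versus 40% with PBS, a risk ratio of 2.0 and an absolute increase of 40 percentage points. The ratio's 95% confidence interval is roughly 0.9 to 4.5, so the estimate is imprecise and compatible with no effect. The stratified log-rank result will depend on the actual death times.

Could the ethanol itself account for the extra deaths? Each injection contains 2.5 µmol, or about 6 mg/kg in a 20 g mouse, roughly a thousandth of a lethal dose and cleared long before the next. Controls share the injections and anaesthesia. We will therefore count the deaths after inoculation as pneumonia mortality.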